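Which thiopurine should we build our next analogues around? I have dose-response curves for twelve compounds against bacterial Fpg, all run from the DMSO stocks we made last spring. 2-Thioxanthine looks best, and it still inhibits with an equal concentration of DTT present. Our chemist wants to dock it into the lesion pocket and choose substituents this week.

Best answer: Hold the synthesis, because you may have ranked disulfide contamination. In DMSO, 2-thioxanthine can form a disulfide that oxidises Fpg's zinc finger. Expect no inhibition from pure thione even at 400 µM. Equimolar DTT may only halve the damage rate, which an endpoint easily hides.

Check every stock by LC-MS. Repeat the curves beside fresh, DMSO-free reduced compound, with and without fivefold excess TCEP. Measure zinc release rates at 500 nm using the indicator PAR, omitting EDTA. Rank only the potency that survives fresh preparation and TCEP without releasing zinc.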